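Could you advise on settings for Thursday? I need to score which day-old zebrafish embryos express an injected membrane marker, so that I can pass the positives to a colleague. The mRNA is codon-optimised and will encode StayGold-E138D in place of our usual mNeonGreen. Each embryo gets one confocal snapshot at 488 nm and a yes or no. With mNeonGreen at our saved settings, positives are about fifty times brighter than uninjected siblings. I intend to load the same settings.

The green in each snapshot comes from injected mRNA translated into membrane protein, and E138D yields about half the signal that mNeonGreen does in such embryos. That matters when faint outlines must be followed through a movie, where you would choose mStayGold or double the power. Your positives, however, sit about fiftyfold above background. Half of that is still unmistakable, whatever causes the shortfall, and a single exposure makes bleaching irrelevant. Load the saved settings, take one image per embryo, and score against uninjected siblings as usual.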